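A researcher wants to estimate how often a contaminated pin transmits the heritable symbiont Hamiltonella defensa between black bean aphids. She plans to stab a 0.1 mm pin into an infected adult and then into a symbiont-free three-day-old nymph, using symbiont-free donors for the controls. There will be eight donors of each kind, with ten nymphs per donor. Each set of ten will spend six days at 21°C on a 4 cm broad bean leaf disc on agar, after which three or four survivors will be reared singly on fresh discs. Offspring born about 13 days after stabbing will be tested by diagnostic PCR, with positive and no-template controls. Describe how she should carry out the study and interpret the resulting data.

The proportion of tested recipients with PCR-positive offspring should estimate how often a stab establishes a heritable infection. She should confirm the infection status of donors and recipient stock, use a clean pin for each donor, reload it before every nymph, and choose survivors at random. Offspring should be extracted separately for each mother, with an aphid gene amplified to confirm that negative samples contain usable DNA.

The shared leaf disc could undo this reading if nymphs acquired the symbiont from one another through sap or honeydew. That would require a newly inoculated nymph to build up and shed bacteria within six days, and a neighbour to take them up, become systemically infected and pass them to embryos by day 13. Hamiltonella starts from a tiny inoculum and passes poorly by feeding, and the heavily infected donors never occupy the discs. This route is too unlikely to shift the estimate appreciably. Testing offspring also avoids mistaking residual inoculum for an established infection.

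The straightforward interpretation holds. Provided the controls behave as expected, she should report positive recipients over those tested, about 24 to 32 per treatment, with survival given separately and a confidence interval that allows for grouping by donor. Near 50%, that interval will be roughly 20 percentage points either way, or somewhat wider if donors differ. The result is the rate of heritable pin transmission among recipients that survive and reproduce.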